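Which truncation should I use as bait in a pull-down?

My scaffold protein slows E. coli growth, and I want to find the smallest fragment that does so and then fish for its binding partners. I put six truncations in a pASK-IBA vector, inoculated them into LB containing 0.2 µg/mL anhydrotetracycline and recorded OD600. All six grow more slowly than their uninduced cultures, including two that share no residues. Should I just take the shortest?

Don't choose from those curves. When anhydrotetracycline is there from inoculation, even an insert-free vector of this type can slow E. coli. Your shortest fragment may do nothing, and you would spend the pull-down on irrelevant partners.

Testing the inducer on plasmid-free cells won't settle it, as they can be unaffected. Nor is it enough to subtract an empty vector induced the same way, because a control that is already struggling can make active fragments look inactive. The important change is to induce at OD600 0.5.

1. Set up three or more independent cultures of each truncation, the full-length protein and the empty vector, all in one host. Run plasmid-free cells alongside without antibiotic.
2. Bring the overnights down to OD600 0.05 and leave the inducer out.
3. Split each culture when it hits 0.5. One portion gets 0.2 µg/mL inducer, and the other gets solvent.
4. Take readings then and at 30-minute intervals for four hours. Dilute anything beyond your instrument's linear range.
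5. At a time chosen in advance, say two hours, work out D = log2(final OD / OD at the split). Each culture's score is ΔD = D(induced) − D(uninduced).
6. Make sure the empty vector grows alike with and without inducer. Evidence for 0.5 covers few conditions, so your strain may need later induction or a lower dose. Recheck expression if you change either.
7. Pick the shortest fragment whose ΔD is reproducibly more negative than the empty vector's.

Before committing, check for filamentation, which makes OD misleading, and retest with a small tag if your bait is a bulky fusion. Blot the apparently inactive fragments to see that they are made. Weak fragments may need more doublings to show an effect. To gain those, try the empty vector at 0.1, 0.25 and 0.5, and use the earliest induction it tolerates without slowing.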